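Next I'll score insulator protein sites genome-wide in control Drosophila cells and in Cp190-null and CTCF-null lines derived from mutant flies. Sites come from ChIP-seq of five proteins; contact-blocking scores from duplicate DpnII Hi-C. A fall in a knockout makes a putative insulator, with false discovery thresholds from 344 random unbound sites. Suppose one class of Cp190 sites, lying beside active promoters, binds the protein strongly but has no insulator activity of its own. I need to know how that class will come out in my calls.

That class should come out mostly as bound sites that are not called as insulators, with score changes centred near zero and only a small minority crossing the threshold.

The call depends on a fall in contact blocking in the knockout. ChIP signal only puts a site on the list, so strong binding earns it nothing further. These sites may well have high blocking scores in control cells, because active promoters often coincide with domain boundaries in flies. However, whatever the promoter contributes is also present in the mutant and cancels in the comparison.

The one route to calling the whole class would be for Cp190 loss to shut down the adjacent promoters and weaken their boundaries, which random unbound sites would not control for. That would require widespread silencing, whereas most active promoters keep working without Cp190, and nothing given marks these as exceptions. Occasional calls may come from noise, an individual gene changing expression or a real insulator close by. The class should likewise be negative in the CTCF-null line.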